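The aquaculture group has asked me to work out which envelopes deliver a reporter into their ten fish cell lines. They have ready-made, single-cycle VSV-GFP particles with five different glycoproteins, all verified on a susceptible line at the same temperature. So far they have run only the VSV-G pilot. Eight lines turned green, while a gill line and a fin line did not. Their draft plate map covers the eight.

I am putting the gill and fin lines back on the map. They may resist only VSV-G entry and admit another glycoprotein efficiently. All ten lines will get all five stocks, alongside dose-matched envelope-free particles. Reproducible signal above background from any envelope will tell me that the core works in that line, while complete silence leaves it unresolved. I will compare each stock with itself on the susceptible line, because dividing by VSV-G would inflate scores wherever its entry is weak. I cannot predict success in these fish cells without testing.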